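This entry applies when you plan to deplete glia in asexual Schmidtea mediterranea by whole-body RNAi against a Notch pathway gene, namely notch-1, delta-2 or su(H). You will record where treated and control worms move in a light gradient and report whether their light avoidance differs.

Scores depend on recent handling: these knockdowns perform almost normally when rested but lag or fail after shaking under light, which controls withstand.

1. Assay both groups rested, to establish baselines.
2. Shake them under direct light for 20 minutes at 50 to 100 rpm, avoiding warming, to expose the defect.
3. Retest promptly and compare the groups' changes, counting non-arrivals, since excluding them hides failures.

Writing "glia are required for phototaxis" would overreach. If knockdowns decline more, write "knockdown impaired phototaxis after stimulation, most plausibly through glial loss."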